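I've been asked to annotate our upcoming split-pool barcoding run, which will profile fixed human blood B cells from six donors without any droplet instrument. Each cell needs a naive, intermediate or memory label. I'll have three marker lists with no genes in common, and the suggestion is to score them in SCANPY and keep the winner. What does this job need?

It needs comparable scores, and changing the barcoding won't supply them. SCANPY's top expression bin is wide, so abundant markers get mismatched controls and each list carries its own offset. Memory can then win in all three states, even without shared genes.

Adjusted Neighborhood Scoring (ANS) gives B cell states comparable ranges. I drop markers among the 50 most expressed genes, subtract from each remaining marker the mean of 100 controls matched to its average expression, and average those differences per cell. I'll run ANS on all six donors together, then take the highest score.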